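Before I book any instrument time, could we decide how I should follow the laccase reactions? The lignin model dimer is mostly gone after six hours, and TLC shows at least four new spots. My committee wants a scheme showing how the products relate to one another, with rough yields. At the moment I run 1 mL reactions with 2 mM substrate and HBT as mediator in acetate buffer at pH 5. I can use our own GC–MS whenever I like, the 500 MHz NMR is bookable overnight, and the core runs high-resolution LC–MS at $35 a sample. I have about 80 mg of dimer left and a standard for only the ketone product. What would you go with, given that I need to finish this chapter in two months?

I'd use your GC–MS for a quantitative time course, then identify the products by NMR from one larger reaction. Keep LC–MS for about six samples ($210), mainly to catch coupled products and HBT adducts that won't pass through the GC.

Spend the first two weeks on triplicate 2 mL reactions, taking 200 µL at 0, 0.25, 0.5, 1, 2, 4, 6 and 24 hours. With controls lacking enzyme or HBT, that uses about 7 mg of a typical dimer. Add an internal standard, acidify to pH 2 and extract immediately with ethyl acetate. Dry gently, then silylate with BSTFA and pyridine at 60 °C for 30 minutes. Run enzyme with HBT alone too, because HBT and the benzotriazole it forms may explain some of your spots.

In weeks three to five, scale up to 40 mg at the same concentrations, keeping it well aerated and stopping when the intermediates peak. Record a quantitative proton spectrum of the crude extract with a weighed standard such as 1,3,5-trimethoxybenzene and a 30 second relaxation delay. Then separate by preparative TLC and collect proton, HSQC and HMBC spectra. Three or four nights should cover it.

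Calibrate the dimer and ketone directly, and get response factors for the rest by running that same crude extract on the GC–MS. If NMR signals overlap, use the ketone's response and label those yields as estimates.

In week six, feed the ketone and any isolated intermediates back to laccase and HBT. A peak that rises and falls suggests an intermediate, but seeing which products it gives is your best evidence for each step. That leaves two weeks to write.

If the mass balance falls below about 80%, send unextracted, quenched samples for LC–MS. If your dimer is phenolic, do that in week one, since coupling is then likely to dominate.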